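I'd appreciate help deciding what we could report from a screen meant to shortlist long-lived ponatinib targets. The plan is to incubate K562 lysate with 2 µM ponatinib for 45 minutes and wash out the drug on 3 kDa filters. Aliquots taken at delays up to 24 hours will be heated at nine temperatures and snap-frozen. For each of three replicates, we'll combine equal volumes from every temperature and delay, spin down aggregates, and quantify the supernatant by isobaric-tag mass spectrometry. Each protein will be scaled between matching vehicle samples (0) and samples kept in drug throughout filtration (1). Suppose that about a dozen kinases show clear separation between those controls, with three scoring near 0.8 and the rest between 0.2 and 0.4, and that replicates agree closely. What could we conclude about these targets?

The reporter signal measures how much of each protein stays soluble after heating, summed over your temperatures and delays. A kinase that lost its drug promptly would resemble vehicle and score near zero, while one that stayed stabilised would score near one. Clear separation between the controls makes that scale meaningful for your dozen kinases.

Pooling the delays does discard the shape of the decay, so a steady decline could score the same as a rapid drop with a persistent remainder. However, each aliquot has been heated before pooling, and aggregation is essentially irreversible, so mixing should preserve the average. Slower loss of stabilisation still gives a higher score. Thermal shifts are not strictly proportional to occupancy, which could reorder close neighbours, but that is unlikely to explain a gap as wide as 0.8 against 0.2 to 0.4.

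The other possible source of a high score is residual drug. Ponatinib is lipophilic, and some will stay above the filter on proteins and lipids, allowing high-affinity targets to rebind. The low scores show that washout greatly reduced engagement of most targets, although they cannot exclude a few nanomolar drug sustaining the tightest binders. That could matter considerably for an intrinsic off-rate. It matters much less for a shortlist, because those tight, persistently occupied targets are ones you would want to follow up anyway.

You can report about a dozen ponatinib-responsive kinases, of which three retain most of their thermal shift after washout and are your leading candidates for long-lived binding. The others lose most of theirs over the sampled window. Describe the score as relative persistence in lysate, averaged over the delays, without converting it to a half-life or reading 0.8 as 80% bound at 24 hours. For the three, a separately measured time course with a competitor to block rebinding would establish residence times, and a direct binding assay would exclude stabilisation through a partner.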